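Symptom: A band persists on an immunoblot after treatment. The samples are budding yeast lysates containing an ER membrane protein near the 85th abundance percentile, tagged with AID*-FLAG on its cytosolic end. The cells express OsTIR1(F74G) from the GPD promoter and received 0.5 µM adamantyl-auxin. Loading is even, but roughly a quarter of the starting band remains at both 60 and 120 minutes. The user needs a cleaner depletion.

Remedy: Rebuild the strain with the receptor under ADH1. Adding another receptor copy is unlikely to help, because GPD (TDH3) is already very strong, and excess receptor can increase both the leftover band and degradation before treatment. Moderate ADH1 expression is sufficient, and can clear about 90% of such a protein in 30 minutes and over 95% in 60. Not every target suffers under GPD, so blot both strains together at 0, 30 and 60 minutes, within the linear detection range. Include a tagged, receptor-free lane to reveal basal loss.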